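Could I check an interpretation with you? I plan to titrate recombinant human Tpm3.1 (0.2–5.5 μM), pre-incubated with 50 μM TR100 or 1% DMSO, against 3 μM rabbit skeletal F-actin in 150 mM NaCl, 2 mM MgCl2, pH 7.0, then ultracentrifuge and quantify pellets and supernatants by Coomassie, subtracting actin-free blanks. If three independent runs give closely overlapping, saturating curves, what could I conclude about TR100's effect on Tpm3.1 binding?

The comparison depends on whether the two arms differ in anything besides the action of TR100 on tropomyosin. Provided final DMSO is matched, the protein, salt and solvent are shared. Coomassie stains actin and tropomyosin differently, but that factor is the same in both arms and cancels, as does most liquid trapped in the pellets.

One error that might not cancel is sedimentation caused by the compound. TR100 could aggregate Tpm3.1 or change how much actin pellets. Actin-free blanks containing the corresponding additive remove the first effect, and expressing binding as Tpm3.1 per pelleted actin handles the second. To conceal inhibition, any remaining artefact would have to replace the lost binding across the whole titration and reproduce its plateau, which is unlikely.

A second concern is that binding might be so tight that both curves merely count sites. At one Tpm3.1 dimer per six or so actin subunits, 3 μM actin offers roughly 0.5 μM sites. An affinity change could be hidden if half-saturation required far less free protein than this, but micromolar or somewhat lower values are more plausible at this salt concentration. The titration extends from below the site concentration to about ten times above it, and the supernatants provide free Tpm3.1 directly, so depletion can be accounted for. TR100 is also in roughly ninefold nominal excess at the highest point.

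Overlapping curves, including their rising portions, would support the conclusion that 50 μM TR100 does not measurably change the apparent affinity, cooperativity or saturation level of Tpm3.1 binding to F-actin under these conditions. Bound Tpm3.1 per actin should be plotted against free Tpm3.1 and fitted with a Hill equation, with the interval on the ratio of midpoints showing how small a shift is excluded. TR100 could still bind Tpm3.1 or alter how it regulates filaments, since cosedimentation measures occupancy alone.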